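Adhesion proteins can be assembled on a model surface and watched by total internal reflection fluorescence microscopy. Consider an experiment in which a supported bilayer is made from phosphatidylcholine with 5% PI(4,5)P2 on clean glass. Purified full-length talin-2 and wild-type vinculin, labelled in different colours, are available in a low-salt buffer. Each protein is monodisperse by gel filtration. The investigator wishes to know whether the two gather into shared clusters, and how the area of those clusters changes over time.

The proteins can be used as they are. Engineered vinculin becomes necessary when it is the only thing available to engage autoinhibited talin-2, as in a two-protein mixture in solution. Both head–tail contacts must then be disrupted by combining N773A/E775A with K944Q/R945Q/K1061Q, since the first pair alone leaves vinculin too closed.

Here the bilayer contains PI(4,5)P2, which provides another route to opening talin. On such membranes, talin-2 and wild-type vinculin form flat clusters without a crowding agent. The fivefold mutant would also complicate interpretation, because its altered tail residues are implicated in lipid binding.

First confirm that the bilayer is continuous and fluid, for example by bleaching a trace lipid dye. Add the two proteins, keep the final salt constant between chambers, and record both channels at fixed intervals. Segment the images with a consistent threshold, then measure cluster area and overlap between the colours. Use a bilayer lacking PI(4,5)P2 to test lipid dependence. Expect patches lying in the plane of the membrane, and compare chambers at equal times after addition.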